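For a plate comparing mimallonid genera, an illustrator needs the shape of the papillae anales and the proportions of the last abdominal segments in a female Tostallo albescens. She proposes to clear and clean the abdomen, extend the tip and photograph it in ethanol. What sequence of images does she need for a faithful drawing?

The species is Tostallo albescens, whose described female terminalia include no seta-holding pouches or lodged setae. The importance of this follows from how a dissection image is formed.

The final photograph shows attached structures plus whatever loose material remains. For that loose material:

amount remaining = starting amount − amount shed in handling − amount shed on extension.

In Micrallo minutus, the starting amount can be a whole pouchful of setae, most of which is lost when the final segment is extended. One late image cannot reveal that starting amount. Each term then needs its own record, which leads to photographing the retracted, handled and extended states and collecting what falls out between them.

Those genitalia are unusual among mimallonids, however, and belonging to the same family does not imply the same loss. With no pouch contents to start with, both loss terms are zero. The shapes and proportions the illustrator wants belong to attached structures, which extension displays well. She should prepare the female as proposed and draw from the extended views.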